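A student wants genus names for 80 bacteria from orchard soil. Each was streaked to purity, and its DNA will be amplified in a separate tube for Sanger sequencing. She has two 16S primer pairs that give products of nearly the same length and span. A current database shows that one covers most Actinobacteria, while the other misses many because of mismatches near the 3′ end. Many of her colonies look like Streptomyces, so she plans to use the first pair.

**Question 1. When is predicted coverage an unsafe guide to sequencing results?**

It is unsafe when mixed templates are amplified together and their read shares are taken as abundances. A taxon gains share whenever it amplifies better than the mixture's average, which even a mismatched taxon can do. Such work calls for checking read shares against taxon-specific qPCR on the same extracts, looking for both excesses and shortfalls.

**Question 2. Can that happen among her 80 bacteria?**

It cannot, because every tube contains DNA from a single purified organism. No isolate competes with another, and her result is a name for each culture. A weak product and a strong product give the same identification as long as both yield clean traces. There is no read share for qPCR to check.

**Question 3. How should she proceed?**

She should use the first pair as planned, since mismatches near the 3′ end can make a reaction fail. She should include a no-template control, confirm single bands on a gel, sequence the products and compare the trimmed sequences with type-strain references.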